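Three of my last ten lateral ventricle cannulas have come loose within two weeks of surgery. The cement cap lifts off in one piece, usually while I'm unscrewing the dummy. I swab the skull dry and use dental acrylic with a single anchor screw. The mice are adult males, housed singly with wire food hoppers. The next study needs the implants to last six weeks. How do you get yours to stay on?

A cap that lifts off whole has failed at the skull, so I'd switch to an adhesive cement such as C&B Metabond or Super-Bond. Plain acrylic barely bonds to bone, and a single screw lets the cap pivot whenever you turn the dummy.

Scrape away all the periosteum, clean briefly with 3% hydrogen peroxide, rinse, and stop any bleeding. Crosshatch the bone with a scalpel, apply the kit's etchant as directed, then rinse and dry thoroughly. Add a second screw on a different skull plate, using an undersized pilot hole so that it bites without pressing on the brain. Spread adhesive cement widely over bare bone and around the screws and pedestal, then build a low, smooth acrylic cap. Keep it off skin and muscle, and let it cure fully before releasing the holder.

Afterwards, grip the pedestal with forceps whenever you turn the dummy, so the skull takes no torque. Leave the dummy barely finger tight, or use a push-fit version. Replace the wire hoppers with food on the floor, since caps catch on the bars, and allow a week of recovery before handling the implant.

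If you can't get adhesive cement, use three screws and a thin layer of cyanoacrylate beneath the acrylic. Check any further failures for soft bone or pus, which would point to infection or drilling heat.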